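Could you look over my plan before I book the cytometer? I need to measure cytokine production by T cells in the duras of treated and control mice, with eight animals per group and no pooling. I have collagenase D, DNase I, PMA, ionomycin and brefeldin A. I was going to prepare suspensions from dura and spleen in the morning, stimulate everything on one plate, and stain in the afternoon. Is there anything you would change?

I would make one major change: stimulate each dura while it is still in one piece, and digest it afterwards. Dural cells stimulated in suspension are reported to survive much less well, and you have few to spare.

Peel the duras in ice-cold PBS. Immerse them in RPMI with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A at its recommended concentration. After 4 hours at 37°C in 5% CO₂, move each into 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Give them 30 minutes at 37°C, pipette firmly, strain at 70 µm and wash twice. Apply your viability dye and surface antibodies, then fix, permeabilize and stain the cytokines.

Your spleens should still be stimulated as suspensions, so mention that difference whenever you compare organs.

The evidence comes from a single laboratory and has no numbers attached. Before committing your cohort, try both orders on spare duras and compare viability, absolute live CD4+ counts and cytokine signal.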